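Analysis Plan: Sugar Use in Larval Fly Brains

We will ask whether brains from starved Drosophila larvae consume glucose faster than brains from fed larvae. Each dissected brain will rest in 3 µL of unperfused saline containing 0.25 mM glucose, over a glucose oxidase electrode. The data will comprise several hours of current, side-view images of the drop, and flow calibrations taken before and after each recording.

Controls will determine the analysis. The sensor responds to enzyme-generated hydrogen peroxide, which may linger without perfusion and make an active brain appear idle. Because instruments differ, each drop will contain a hydrogel-coated electrode lacking enzyme, and each session will include saline-only drops at matching glucose. We will apply the calibration directly only if that electrode's signal is minor and those drops read correctly once evaporation is considered.

Otherwise, we will model both glucose and peroxide. Images will supply a linear fit of volume V(t), starting at V0. We will multiply background-subtracted current by V/V0 and fit a·exp(−kP·t) + c·exp(−kt) to the whole recording. A separate stopped-flow run with only peroxide will supply its clearance constant, kP, thereby identifying k as glucose depletion.

The outcome compared between diets will be kS = k − S/(F·V0), where S is the calibration slope and F is Faraday's constant. The subtracted term approximates consumption by a thin enzyme coating.

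This lightly tested model presumes well-mixed drops and first-order uptake, and omits peroxide breakdown by tissue. We will therefore verify final glucose with a separate assay.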